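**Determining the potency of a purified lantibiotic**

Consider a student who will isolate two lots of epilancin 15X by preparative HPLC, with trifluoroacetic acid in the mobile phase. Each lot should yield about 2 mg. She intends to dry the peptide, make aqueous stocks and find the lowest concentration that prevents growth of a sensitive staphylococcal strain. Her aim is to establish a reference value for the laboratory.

Stocks made this way give MICs that are much too high, even if the lots agree. The probable cause is trifluoroacetate, which remains with the cationic peptide during drying.

Each dried lot should be dissolved in about 6 mL of 2 mM HCl, frozen in liquid nitrogen and lyophilized overnight. Both lots receive the same number of these cycles, and at least three. The resulting chloride salt is dissolved in sterile water and then quantified, because handling loses peptide and the salt mass changes. She should base the reference MIC on these exchanged stocks.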